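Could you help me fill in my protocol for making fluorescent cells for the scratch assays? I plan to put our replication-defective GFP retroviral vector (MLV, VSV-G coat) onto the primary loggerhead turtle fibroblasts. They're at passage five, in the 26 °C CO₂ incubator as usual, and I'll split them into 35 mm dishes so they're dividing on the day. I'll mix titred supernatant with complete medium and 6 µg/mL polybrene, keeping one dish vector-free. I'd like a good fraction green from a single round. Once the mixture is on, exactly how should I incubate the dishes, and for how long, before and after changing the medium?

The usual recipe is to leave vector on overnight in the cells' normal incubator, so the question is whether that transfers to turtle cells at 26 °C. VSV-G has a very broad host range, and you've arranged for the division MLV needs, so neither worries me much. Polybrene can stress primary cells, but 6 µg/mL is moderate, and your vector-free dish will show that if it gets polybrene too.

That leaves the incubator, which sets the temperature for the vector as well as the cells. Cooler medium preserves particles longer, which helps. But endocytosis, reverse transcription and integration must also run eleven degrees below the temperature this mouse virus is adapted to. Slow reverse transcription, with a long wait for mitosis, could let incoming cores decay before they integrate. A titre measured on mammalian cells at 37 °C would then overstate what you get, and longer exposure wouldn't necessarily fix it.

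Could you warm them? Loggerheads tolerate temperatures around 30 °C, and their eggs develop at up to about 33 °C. That makes a temporary shift plausible, but how warm and how long? A few hours might cover entry, yet few slowly cycling cells would reach mitosis and integration in that time. Overnight would cover more, if the cells can bear it.

That last point was observed experimentally and can't be reasoned out. Loggerhead fibroblasts tolerate 12 to 20 hours at 37 °C and grow on afterwards, and they transduce markedly better there than at 26 °C. Roughly a third green is a reasonable hope, though the evidence for that size is thin.

So put the dishes at 37 °C in humidified 5% CO₂ for 16 hours as soon as the mixture is on. Then replace it with 2 mL of fresh medium, return them to 26 °C, and score GFP at three days and again at five to seven.

As a small check, warm two vector-free dishes alongside them, one with polybrene and one without. If both stay attached and resume dividing, the conditions suit your cells. If only the polybrene dish suffers, lower the dose to 4 µg/mL and keep the warm night. If both suffer, heat is the likely cause, and only then would I shorten the exposure or drop to 30 °C.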